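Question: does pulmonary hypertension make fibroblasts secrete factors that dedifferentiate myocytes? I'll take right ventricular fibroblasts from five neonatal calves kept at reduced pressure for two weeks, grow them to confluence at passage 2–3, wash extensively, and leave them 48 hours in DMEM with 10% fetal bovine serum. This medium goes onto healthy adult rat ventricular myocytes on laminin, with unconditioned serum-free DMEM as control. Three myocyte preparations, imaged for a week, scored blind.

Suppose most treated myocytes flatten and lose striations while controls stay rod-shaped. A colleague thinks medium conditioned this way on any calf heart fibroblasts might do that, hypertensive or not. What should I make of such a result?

The conditioned medium contains 10% fetal bovine serum, while the control contains none. Adult rat ventricular myocytes tend to keep their rod shape in serum-free medium, whereas over about a week in serum they round up, spread and lose their ordered striations. That is the very change I would be scoring. Washing the fibroblasts does not help, because the serum is added afterwards, and 48 hours of conditioning will not exhaust its activity. Medium that had never touched a fibroblast could give this result.

My colleague's concern also stands. Cardiac fibroblasts grown on stiff plastic become activated and can release factors such as TGF-beta and IL-6 family cytokines, whatever the donor's condition. All five of my calves are hypertensive, so nothing separates a disease effect from ordinary fibroblast secretion. Blind scoring and three myocyte preparations cannot remove either ambiguity.

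I could conclude only that this serum-containing medium promotes dedifferentiation relative to serum-free DMEM. The result would not establish a role for hypertension, or even for fibroblasts.

I'll instead condition serum-free medium on right ventricular fibroblasts from both hypertensive calves and age-matched calves kept at normal pressure, matching passage and cell number and checking viability. The same medium incubated without cells will provide the baseline, and each calf will count as a replicate. More dedifferentiation with medium from hypertensive calves than from control calves would support the hypothesis.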